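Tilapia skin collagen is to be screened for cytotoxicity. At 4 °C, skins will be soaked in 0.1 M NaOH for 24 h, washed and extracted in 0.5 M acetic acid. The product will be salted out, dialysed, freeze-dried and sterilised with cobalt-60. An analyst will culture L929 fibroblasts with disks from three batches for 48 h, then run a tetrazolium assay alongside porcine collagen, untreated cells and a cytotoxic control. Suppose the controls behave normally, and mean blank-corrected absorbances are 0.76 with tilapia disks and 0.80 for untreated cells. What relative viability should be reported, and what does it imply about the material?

Living cells reduce tetrazolium to coloured formazan, so corrected absorbance tracks the amount of metabolically active cells. Residual bacterial endotoxin could mislead only if it appreciably shifted that signal. The long NaOH soak inactivates much of the endotoxin on the skins, and L929 viability is fairly insensitive to trace amounts, so it is unlikely to affect this reading.

Relative viability is 0.76 ÷ 0.80 × 100 = **95%**. This is well above the usual 70% threshold for cytotoxicity, and the controls show that the assay worked. The sterilised tilapia collagen should be reported as non-cytotoxic to L929 fibroblasts over 48 h under these conditions, which supports taking it on to further biocompatibility testing.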